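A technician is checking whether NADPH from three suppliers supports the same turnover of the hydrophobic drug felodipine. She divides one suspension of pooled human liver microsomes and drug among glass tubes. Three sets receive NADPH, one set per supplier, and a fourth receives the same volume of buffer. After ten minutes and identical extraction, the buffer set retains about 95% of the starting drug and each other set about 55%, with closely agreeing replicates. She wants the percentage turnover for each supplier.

Subtract each NADPH result from the single buffer control, and report about 40% NADPH-dependent depletion for every supplier.

**1. How is that figure obtained?**

Use 100 × (parent without NADPH − parent with NADPH) / starting parent. Here that is 100 × (95 − 55) / 100. The three reagents support similar turnover under these conditions.

**2. When would a common control mislead, and why is it sound here?**

It can mislead when it comes from a different microsome preparation. Background loss of a hydrophobic drug can then differ by tens of percentage points, even in glass at matched protein, which is enough to create all the apparent turnover. Her tubes were all filled from one suspension, so the buffer set is already the matching control for each of them.

**3. Does she need to measure metabolites before reporting?**

She does not. Product formation becomes the main readout when background loss or scatter rivals depletion. Her 40-point difference is well above both the five-point background and the variation among replicates, so parent measurements answer her question.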